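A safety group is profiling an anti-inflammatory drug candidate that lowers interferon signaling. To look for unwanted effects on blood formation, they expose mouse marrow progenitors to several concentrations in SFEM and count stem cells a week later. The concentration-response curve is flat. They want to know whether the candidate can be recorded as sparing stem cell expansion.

Suppose growth requires a signal b + c, where b is basal signaling and c comes from secreted inflammatory cytokines. If the drug removes only b, a large c sustains growth at any dose. Albumin-containing SFEM promotes differentiation and cytokine release, so a flat curve cannot establish safety.

Reduce c by repeating the assay in polyvinyl alcohol (PVA) medium alongside SFEM. For each donor, calculate R = treated/vehicle absolute stem cell count. Consistently negative log(R in PVA) − log(R in SFEM) reveals hidden sensitivity. This model is tentative, so check albumin binding by measuring free drug.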